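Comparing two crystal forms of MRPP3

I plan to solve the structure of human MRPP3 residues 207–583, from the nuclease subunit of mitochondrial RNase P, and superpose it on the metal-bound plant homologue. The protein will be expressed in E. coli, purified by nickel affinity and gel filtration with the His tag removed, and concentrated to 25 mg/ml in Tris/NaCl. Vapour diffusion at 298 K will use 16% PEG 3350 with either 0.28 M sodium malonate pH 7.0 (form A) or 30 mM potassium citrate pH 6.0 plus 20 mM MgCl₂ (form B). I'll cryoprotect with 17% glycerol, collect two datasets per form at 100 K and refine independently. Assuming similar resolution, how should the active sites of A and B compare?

Your maps will report ordered electron density, and Mg²⁺ has as many electrons as water. You would therefore identify it by octahedral coordination at about 2.1 Å, since a peak alone could be solvent. Form A has no added magnesium, so only B offers a real chance of seeing it.

Chelation could conceivably leave B empty too. Citrate will bind most of the 20 mM magnesium, but partial protonation at pH 6 weakens its grip, leaving roughly 1–3 mM free. That is at or above physiological levels, so a properly formed site should show at least partial occupancy, although very weak binding could be missed. Malonate has essentially no magnesium to remove in A.

Packing could also move the active-site loops, but different lattices are unlikely to impose the same distortion. Moreover, MRPP3 needs MRPP1, MRPP2 and substrate to become active, whereas the plant enzyme works alone, so your isolated fragment need not have an assembled metal site.

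I expect A and B to have essentially the same active site, probably without ordered magnesium, with displaced aspartates or disordered loops relative to the plant structure. That agreement would support an intrinsically inactive conformation of the fragment.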